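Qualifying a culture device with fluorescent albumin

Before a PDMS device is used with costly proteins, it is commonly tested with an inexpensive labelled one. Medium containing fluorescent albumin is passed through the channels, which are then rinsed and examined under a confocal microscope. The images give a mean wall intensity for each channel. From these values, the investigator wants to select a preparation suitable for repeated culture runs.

The preparation to include is MPC polymer (Lipidure-CM5206) deposited from one part ethanol and nine parts chloroform by volume. Ethanol alone looks preferable because it preserves channel shape, yet it can yield walls nearly as bright as uncoated ones. Swelling appears to be useful: chains are thought to penetrate the expanded PDMS and remain entangled afterwards, which would explain why the blocking tolerates ethanol rinses and sterilising heat.

For the required 0.5 wt%, multiply solvent mass by 0.005/0.995. Thus 14.2 g of solvent takes 71 mg of polymer. Under fume extraction, pass the solution briefly through bonded channels using glass and PTFE fittings. Evaporate the solvent until shape is restored and weight is steady, then sterilise and wash with buffer.

Run bare, ethanol-coated and mixed-solvent-coated channels for three hours with 0.2 mg/mL FITC-BSA. After a water rinse, image at fixed settings and calculate:

Residual adsorption = (coated − background)/(bare − background).

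A value near one means no benefit. Only the mixed solvent is expected to fall well below one. The size of the improvement is poorly established, so determine it locally and again after cleaning.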